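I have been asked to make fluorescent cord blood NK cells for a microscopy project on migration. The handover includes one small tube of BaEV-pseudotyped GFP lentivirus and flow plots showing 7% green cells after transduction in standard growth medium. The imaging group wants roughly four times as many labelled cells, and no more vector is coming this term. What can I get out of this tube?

These percentages arise from particles binding receptors and entering cells, which happens inefficiently in watery medium. Thickening can improve BaEV transduction of NK cells roughly fivefold or more, whereas extra vector gives diminishing returns.

I will calibrate methylcellulose at 37°C, bring the final transduction mixture to 3 centipoise, and wash after 24 hours. Going thicker loses benefit, and commercial enhancers add nothing on top. The evidence is limited to small laboratory experiments, so I will keep unthickened wells from the same cord and compare viable green cells on day nine.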